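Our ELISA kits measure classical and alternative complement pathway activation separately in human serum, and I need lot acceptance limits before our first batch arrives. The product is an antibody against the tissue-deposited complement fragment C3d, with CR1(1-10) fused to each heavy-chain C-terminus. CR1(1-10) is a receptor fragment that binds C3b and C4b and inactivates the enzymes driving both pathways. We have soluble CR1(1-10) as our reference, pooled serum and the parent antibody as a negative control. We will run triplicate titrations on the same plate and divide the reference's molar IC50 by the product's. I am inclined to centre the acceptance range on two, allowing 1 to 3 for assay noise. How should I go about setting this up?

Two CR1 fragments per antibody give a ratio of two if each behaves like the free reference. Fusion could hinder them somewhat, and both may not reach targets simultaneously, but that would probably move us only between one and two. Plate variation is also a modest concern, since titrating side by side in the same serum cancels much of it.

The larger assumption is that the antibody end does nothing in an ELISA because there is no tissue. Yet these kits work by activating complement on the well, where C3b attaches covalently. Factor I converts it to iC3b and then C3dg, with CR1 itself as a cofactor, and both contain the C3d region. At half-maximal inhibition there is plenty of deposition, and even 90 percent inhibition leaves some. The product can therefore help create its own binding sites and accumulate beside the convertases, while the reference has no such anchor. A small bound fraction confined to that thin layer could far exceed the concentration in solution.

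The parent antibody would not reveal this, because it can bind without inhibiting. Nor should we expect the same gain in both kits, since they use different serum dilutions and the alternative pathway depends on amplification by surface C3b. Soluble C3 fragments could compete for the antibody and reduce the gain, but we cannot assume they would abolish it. Yet would the ratio really be two even with targeting abolished? That surface C3b lies in clusters, and we have two linked fragments that bind it. If they can engage together, the molecule would let go far less readily than the reference, so my ceiling of two was too simple. This could particularly help in the alternative pathway, although clustered C4b might conceivably do the same for the classical.

Reasoning takes us no further, and here we must lean on what has been measured experimentally. This kind of construct generally gives an alternative ratio around 6 to 12, with little classical gain beyond counting its fragments. Paired binding is inferred to be responsible, on evidence confined to one protein family.

I would therefore open with about 4 to 15 for the alternative assay and 1 to 3 for the classical, recalibrating each on qualified lots over several days. We should investigate lost bivalency if both ratios sit near two, and verify targeting by a direct binding assay. I trust the split more than the exact numbers.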